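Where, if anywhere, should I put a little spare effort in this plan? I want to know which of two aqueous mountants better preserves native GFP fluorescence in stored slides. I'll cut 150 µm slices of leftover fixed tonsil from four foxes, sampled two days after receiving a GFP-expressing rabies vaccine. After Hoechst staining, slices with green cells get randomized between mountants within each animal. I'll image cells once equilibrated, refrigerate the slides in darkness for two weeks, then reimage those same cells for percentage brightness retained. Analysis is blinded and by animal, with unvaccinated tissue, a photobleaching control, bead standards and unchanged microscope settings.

Two days after vaccination, green cells in the tonsil are likely to be patchy and to vary greatly in brightness. That could swamp a comparison between slices, but only positive slices are randomized, allocation is within each fox, and every cell is compared with itself. Selecting visible cells also establishes that there is signal left after fixation before the two weeks are invested.

If the result were nevertheless wrong, my first suspect would be optical change in such thick tissue. A mountant slowly penetrating 150 µm alters scattering, so cells could brighten or dim without any change in GFP. However, the baseline is taken after equilibration, which removes the main source of that error. Any slower optical deterioration caused by a mountant is part of how well its stored slides retain usable fluorescence.

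Next I wonder about tonsil autofluorescence, which could pass for exceptionally stable GFP or rise during storage. The unvaccinated tissue addresses that. Fading caused by the first imaging session is covered by the photobleaching control, and the beads reveal instrument drift that unchanged settings alone would miss. Finding the same cells at depth takes care, but the Hoechst pattern supplies landmarks, and both groups receive the same stain.

A mountant might also quench GFP immediately and then hold the remainder steady, earning a flattering retention percentage. That would matter for choosing the brightest fresh mount, but the stated question concerns loss during storage, and a gross initial difference would already be visible in the baseline images. It calls for no additional experiment.

Four foxes limit how small a difference can be resolved, and two weeks cannot speak for a year. Those are boundaries on the conclusion, and analysis by animal keeps the many cells from disguising them. More cells would do little to shift either.

I find no gap here that is worth the spare effort. I would mount the slices and run the comparison as planned.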